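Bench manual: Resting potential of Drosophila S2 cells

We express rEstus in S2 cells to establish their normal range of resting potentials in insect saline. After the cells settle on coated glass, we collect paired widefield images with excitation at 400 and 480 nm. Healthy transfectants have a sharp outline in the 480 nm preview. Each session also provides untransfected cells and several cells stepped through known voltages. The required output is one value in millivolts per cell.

Most people would circle each cell and subtract the untransfected signal. That leaves any internal sensor in the measurement. Such sensor can be dark at 480 nm yet bright at 400 nm, producing false depolarization that varies between cells.

1. Skip the opening second of illumination to let photoswitching settle.
2. Draw a band only as wide as the 480 nm rim, because only surface sensor reports the potential you want.
3. View it at 400 nm and erase sections touching internal spots. The evidence for these spots is qualitative and comes from HEK293T cells, so inspect your S2 images yourself.
4. Divide background-subtracted mean F480 by background-subtracted mean F400 using identical pixels, so both describe the same membrane.
5. Fit a Boltzmann curve to ratios from clamped S2 cells and read voltages from it, avoiding the insensitive plateaus. Match the band rule, optics, and buffered pH, since each affects the ratio.
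6. Widen the band inward as a check. A falling ratio suggests contamination and calls for a narrow band.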